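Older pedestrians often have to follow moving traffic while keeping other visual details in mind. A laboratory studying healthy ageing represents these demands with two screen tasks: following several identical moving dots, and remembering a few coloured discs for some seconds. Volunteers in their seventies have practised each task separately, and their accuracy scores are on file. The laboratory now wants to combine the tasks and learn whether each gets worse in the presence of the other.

Give both tasks the same beginning and end, and reveal which single answer is required only after both probes have appeared. If tracking is instead placed inside the memory delay, the colours must survive an entire task that volunteers may favour. Memory can then absorb the cost while tracking looks untouched, even with matched difficulty and tracking reported first.

Prepare by calibrating each volunteer, since spare capacity also hides costs. Vary dot speed and disc number, using about 50 broadly spaced trials and 50 near threshold per task. Aim for 70% correct, which practice should raise to about 75%.

Begin each trial by showing the colours together with ten black dots, five of them ringed, for about 1.2 seconds. Remove the rings and turn the discs white, leaving them stationary while the dots move for several seconds. Keep all objects at least 2.5 degrees apart. Stop the motion, then ring one dot and restore the colours simultaneously. The dot is a target on half the trials, and one colour is new on half. Now ask one randomly chosen question, because a first response could disrupt a second.

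Use identical displays in single-task blocks, saying which set to ignore. Collect roughly 250 responses per task under each load, single and dual. Fit each volunteer's data by logistic regression with task, load and their interaction. Each cost is logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)]. A cost of 0.6 takes 75% to 62%.

Confirm that baselines stayed below ceiling and that individuals agree with the group in direction. If only one task suffers, examine timing and priority before concluding independence. Mutual costs may arise during encoding, so they do not establish shared storage. The supporting evidence is thin and does not separate timing from response count or target number, so pilot the procedure with older volunteers.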